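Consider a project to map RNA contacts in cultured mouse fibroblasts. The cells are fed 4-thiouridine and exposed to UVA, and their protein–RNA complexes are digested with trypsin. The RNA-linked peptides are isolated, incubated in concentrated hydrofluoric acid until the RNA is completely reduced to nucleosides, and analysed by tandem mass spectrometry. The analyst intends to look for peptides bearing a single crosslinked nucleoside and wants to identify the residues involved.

An adduct list should reflect what the preparation leaves on the peptide. When 4-thiouridine RNA is cut with nuclease P1 and the products are enriched on TiO₂, phosphates remain, and the leading adduct can have one more than the enzyme's specificity suggests. Such samples need the mononucleotide diphosphate, +385.9916 Da, searched beside the monophosphate, +306.0253 Da.

The fibroblast RNA, however, was taken all the way to nucleosides. Hydrofluoric acid cleaves the backbone and removes terminal phosphates, so neither of those adducts survives. Adding them would enlarge the search and create more opportunities for false matches.

The analyst should therefore proceed as intended. Enter 4-thiouridine minus H₂S, C9H10N2O5, as a variable modification of +226.0590 Da on any residue. Allow peptide fragments to retain just the base, +94.0167 Da, because the sugar can detach during fragmentation. Permit at least two missed cleavages, since a crosslink can obstruct trypsin. Finally, filter at a 1% false discovery rate, and name a contact residue only where fragment ions distinguish it from its neighbours.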